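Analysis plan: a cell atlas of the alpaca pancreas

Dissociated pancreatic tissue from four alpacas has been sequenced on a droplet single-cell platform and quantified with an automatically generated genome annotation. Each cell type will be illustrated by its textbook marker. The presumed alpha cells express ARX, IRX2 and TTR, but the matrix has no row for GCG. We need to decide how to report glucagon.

Before reporting glucagon as undetected, we will rank alpha cell markers by fold change and examine biologically implausible names near the top. Each candidate's protein will be extracted from our reference and aligned with human proglucagon, checking homology, length and conserved hormone regions. Searching only symbols and unnamed loci would miss counts assigned another gene's name, as apparently happens to horse tryptase under RET in EquCab3.0. Whether alpaca has a similar error is unknown. We will relabel only a convincing protein match, retaining its original symbol in the legend.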